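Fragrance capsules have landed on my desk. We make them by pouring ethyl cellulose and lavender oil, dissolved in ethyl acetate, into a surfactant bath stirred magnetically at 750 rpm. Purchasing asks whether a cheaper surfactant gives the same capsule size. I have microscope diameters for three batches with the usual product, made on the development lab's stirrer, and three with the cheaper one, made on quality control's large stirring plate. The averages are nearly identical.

Capsule size follows the agitation the liquid receives, and equal dial settings do not guarantee equal agitation. A change of stirrer can move particle diameter by around a third, which could be hiding a real surfactant effect here. Neither repeatable batches nor an argument from rpm scaling would rule that out. I have no direct evidence for ethyl cellulose, so I will check by running three batches with the cheaper surfactant on the development stirrer, keeping its vessel and bar. Purchasing will get an answer based on batch means from that one machine.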